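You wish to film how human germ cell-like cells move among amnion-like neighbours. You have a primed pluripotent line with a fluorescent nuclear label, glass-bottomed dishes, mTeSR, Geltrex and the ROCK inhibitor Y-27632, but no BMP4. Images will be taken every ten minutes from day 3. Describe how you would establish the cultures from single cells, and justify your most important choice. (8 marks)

Model answer: The procedure involves plating cells and later changing their surroundings to start differentiation, with the interval left to the experimenter. Such an interval should be treated as a variable, since the range of fates available to a cell can shift within hours.

The change of surroundings here is a matrix overlay. It is an empirical finding, so far unexplained, that applying it about 2 hours after seeding produces both of the required cell types. Allowing a customary 24 hours for attachment produces epiblast-like or amniotic cysts with no germ cell-like cells. A general nuclear label would not reveal their absence, so days of filming could be wasted.

I would therefore coat the dishes with 1% Geltrex for an hour at 37°C and seed 30,000 cells/cm² in mTeSR with 10 µM Y-27632. After filming, I would identify the tracked cells by TFAP2C, SOX17 and NANOG staining. The decisive step comes at 2 hours, with a gentle change to mTeSR containing 4% Geltrex, mixed cold. This overlay retains 10 µM Y-27632, which is omitted from the daily replacements beginning 24 hours after seeding.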